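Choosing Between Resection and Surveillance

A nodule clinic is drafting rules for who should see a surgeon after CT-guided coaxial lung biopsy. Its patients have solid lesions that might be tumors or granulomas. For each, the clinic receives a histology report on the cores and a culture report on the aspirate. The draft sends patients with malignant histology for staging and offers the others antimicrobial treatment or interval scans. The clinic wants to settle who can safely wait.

A rule for waiting is only as safe as the benign report behind it. Cores can miss roughly one cancer in ten, sometimes while yielding convincing benign tissue, and an aspirate sent wholly for culture is never examined for tumor.

The pathway should therefore begin at specimen collection. After two or three cores, remove the gun and aspirate through the introducer with a 10 mL syringe before withdrawal. No further puncture is needed. Set aside sterile portions for microbiology, and fix the remainder in formalin for a paraffin cell block, however good the cores look. The block is the weaker test alone, but it detects different cancers, so adding it may halve the misses.

Refer for staging when either specimen is malignant. When both are negative but the lesion remains suspicious, arrange repeat biopsy or excision, even if an organism grows, because infection and cancer can coexist.

The expected gain rests on retrospective evidence from one center. Record the two results separately and compare them with final diagnoses before relaxing surveillance.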